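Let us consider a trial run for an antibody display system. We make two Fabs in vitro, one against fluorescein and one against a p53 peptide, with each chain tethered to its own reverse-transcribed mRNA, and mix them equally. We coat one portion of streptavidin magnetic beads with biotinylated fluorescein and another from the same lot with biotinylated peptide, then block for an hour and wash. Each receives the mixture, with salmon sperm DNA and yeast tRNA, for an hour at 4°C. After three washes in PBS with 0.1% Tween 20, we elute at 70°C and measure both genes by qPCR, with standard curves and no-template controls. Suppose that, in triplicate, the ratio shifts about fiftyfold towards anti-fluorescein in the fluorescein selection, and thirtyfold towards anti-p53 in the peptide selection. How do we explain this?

Selection by mRNA display was developed for single peptides and small single-chain proteins. It relies on each binder staying attached to its own coding sequence, and on capture being governed by the protein rather than its large nucleic acid tag. A Fab has two chains and here carries two tags, so both assumptions deserve examination.

The first concern is that chains could separate or exchange partners after mixing, disconnecting binding from the gene being counted. However, assembled Fabs have an extensive interface across their variable and constant domains, usually reinforced by a disulfide, and should exchange little in an hour at 4°C. Each chain also keeps its own tag. Unpaired or mispaired chains would mostly add background and weaken enrichment, so exchange cannot plausibly have created these shifts.

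The second concern is that one Fab, or its nucleic acid, sticks preferentially to streptavidin or the bead surface. That could explain either selection alone, but the beads come from one lot and receive the same blocking and washing, so it would favour the same Fab in both. Instead the preference reverses, with a roughly 1,500-fold difference in ratio between selections. A fixed bias in elution or PCR fails for the same reason. Even if the entire gap between fiftyfold and thirtyfold came from such a bias, it would amount to only about 1.3-fold. Nonspecific adhesion to the coatings would have to favour each Fab strongly on precisely its own antigen, despite detergent and competitor nucleic acids, which is very unlikely.

The best explanation is antigen-specific binding. Both Fabs fold and assemble in useful amounts, retain their coding tags and are captured by their own targets, giving thirty- to fiftyfold enrichment in one round. The trial has worked, although the two figures do not rank affinities, since they also depend on active fraction, antigen density and background.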